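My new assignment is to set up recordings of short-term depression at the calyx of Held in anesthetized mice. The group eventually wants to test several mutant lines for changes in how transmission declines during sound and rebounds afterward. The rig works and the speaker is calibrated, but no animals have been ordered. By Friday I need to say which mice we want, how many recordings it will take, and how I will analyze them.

What I need above all is a baseline with room to fall, and that depends on firing in silence. My instinct would be to buy 129S2 × C57BL/6J hybrids for their hearing. But their neurons idle about twice as fast as those of C57BL/6J, and they show almost no additional depression, presumably because ongoing activity has already drawn the synapse down. I will request pure C57BL/6J, use them at 30–60 days, and test their auditory brainstem responses.

Cells below 20 Hz will be my best material. Only a third to a half will qualify, so getting twelve per genotype means budgeting for 24–36.

I will use 400 ms noise bursts at 80 dB SPL and take each EPSP's steepest rise as its strength, dividing the final 50 ms average by the pre-sound value. Pooling could blur an effect, so I will split cells at 20 Hz and make sure the genotypes have comparable spontaneous and evoked rates.

This strain advice rests on little data. Any line with another background, age or anesthetic gets a pilot, plotting depression against spontaneous rate.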